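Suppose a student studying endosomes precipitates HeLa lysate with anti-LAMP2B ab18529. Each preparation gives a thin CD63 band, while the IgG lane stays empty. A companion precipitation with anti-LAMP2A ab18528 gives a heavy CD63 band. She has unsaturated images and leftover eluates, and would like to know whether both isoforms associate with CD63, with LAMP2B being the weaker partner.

First blot both eluates for LAMP2A, because ab18529 can capture substantial amounts of this isoform, which carries CD63 and Alix. An empty IgG lane cannot exclude that route.

Let C be CD63 signal and A be LAMP2A signal, compared on the same blots. If each unit of LAMP2A brings k units of CD63, the anti-LAMP2A eluate gives C₁ = kA₁. The anti-LAMP2B eluate gives C₂ = kA₂ + X, where X is LAMP2B's contribution. Eliminating k gives:

X = C₂ − (C₁/A₁)A₂.

Reading the thin band as LAMP2B binding silently assumes that A₂ is zero. If C₂/A₂ resembles C₁/A₁, LAMP2A alone could explain it.

This unvalidated estimate is rough, since tail antibodies may displace partners and change k. The stronger test makes A₂ zero experimentally. Knock out LAMP2A through exon 9A, confirm that LAMP2B and CD63 remain in the input, and precipitate again. Credit LAMP2B only if CD63 survives this deletion and disappears without LAMP2B.

Always measure A₂ with your own lot, because the cross-reaction is known only qualitatively from one human line.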